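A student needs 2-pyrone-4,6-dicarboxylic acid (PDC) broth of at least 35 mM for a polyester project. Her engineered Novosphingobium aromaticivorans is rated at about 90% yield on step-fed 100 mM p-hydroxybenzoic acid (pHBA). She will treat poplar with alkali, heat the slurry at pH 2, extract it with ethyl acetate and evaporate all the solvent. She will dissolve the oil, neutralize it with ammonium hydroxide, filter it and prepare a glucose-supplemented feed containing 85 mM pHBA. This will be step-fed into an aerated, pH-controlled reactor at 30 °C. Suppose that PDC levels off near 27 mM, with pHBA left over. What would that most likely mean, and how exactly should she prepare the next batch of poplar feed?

The leftover pHBA is the useful clue. A weaker feed and dilution in the reactor both lower the attainable titre, but cells that were merely short of substrate would use it up. Something is probably stopping conversion. Aeration, pH control and glucose cover the usual needs, so consider what else the poplar feed brings.

Alkali releases pHBA by cutting ester bonds, and it also strips acetyl groups from xylan. Poplar contains a few percent acetyl by weight, enough to give several times more acetate than pHBA in moles. At pH 2 this becomes acetic acid, a good share of which enters ethyl acetate. The solvent itself is removed, but it boils at 77 °C and acetic acid at 118 °C, so an apparently solvent-free oil can retain plenty of acid.

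Ammonium hydroxide then turns that acid into ammonium acetate, which passes through the filter. The cells may tolerate or consume a little, but each feed step adds more, and pH control does not remove salt. Heating in acid can also produce furfural, and lignin phenolics will follow the extraction. These could contribute, although acetate is probably much more abundant.

The separation therefore belongs before neutralization. Longer evaporation removes acetic acid unreliably from a viscous oil and leaves phenolics behind. Free pHBA, however, dissolves well in hot water and only to a few grams per litre in cold, so crystallization leaves acetic acid and many minor contaminants in the liquid at a modest cost in yield.

Feed inhibition is most likely, with ammonium acetate my leading but unproven suspect. After evaporation, dissolve the oil in near-boiling water, about 10 mL per gram of pHBA, and filter hot. Chill overnight at 4 °C, collect the crystals, wash with ice-cold water and dry. Only then neutralize with ammonium hydroxide, make up to an assayed 100 mM pHBA with glucose, and filter-sterilize.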